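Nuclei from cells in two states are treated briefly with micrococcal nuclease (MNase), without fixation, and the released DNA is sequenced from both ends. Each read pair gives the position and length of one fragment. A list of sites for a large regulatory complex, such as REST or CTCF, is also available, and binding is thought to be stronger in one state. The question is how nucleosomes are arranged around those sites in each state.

MNase spares DNA protected by any sufficiently stable particle. The midpoint count at position x is therefore roughly:

count(x) = nucleosome fragments(x) + factor fragments(x).

Selecting 130–200 bp removes the second term only if factor footprints are small. Bound REST and CTCF sites, however, can yield central fragments of about 122–137 bp, with a tail into the core nucleosome range. A change in binding can then resemble a change in nucleosomes.

Brief digestion offers a way out, because many nucleosomes retain linker DNA. Selecting longer fragments should suppress the second term, at the cost of reads. The procedure follows from this.

1. Assign 162–188 bp to flanking nucleosomes and 122–137 bp to the central signal. Omit 138–161 bp, where the two may overlap, although it includes 147 bp.

2. Plot length against midpoint distance from the motif in the more strongly bound state. Put the nucleosome minimum above where the central cluster fades, while keeping the flanks. These sites barely register in a genome-wide histogram.

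3. Use the same windows across comparably digested samples. For each class, count midpoints in 10 bp bins and smooth over three bins to obtain s(x). Then profile(x) = s(x) / mean(s), taking the mean across the plotted region. This measures positioning rather than absolute occupancy.

4. Verify that short fragments peak centrally and long fragments form arrays around a gap. The gap could still conceal fragile nucleosomes, particularly at CTCF sites.

5. Since averages can hide subsets, cluster sites by their bound-state central signal and plot both classes for those clusters in each state.

6. Since neither length nor arrays establish binding, run factor ChIP in each state before naming the particle or inferring loss. Add H3 ChIP after light and heavier digestion, where declining central H3 suggests fragile nucleosomes.

These windows come from one protocol and cell line, the particle's identity is unconfirmed, and other laboratories' findings are mixed. Check with step 2, and rederive the limits if digestion, fixation or factor changes.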